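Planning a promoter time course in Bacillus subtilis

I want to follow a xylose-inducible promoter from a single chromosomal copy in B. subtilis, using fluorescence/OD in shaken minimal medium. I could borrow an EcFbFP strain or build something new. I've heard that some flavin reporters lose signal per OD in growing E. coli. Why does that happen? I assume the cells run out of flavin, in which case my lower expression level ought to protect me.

The effect is known, but its cause is unsettled. With a strong plasmid T5-lacO promoter in E. coli MG1655 in M9, EcFbFP and PpFbFP lose fluorescence/OD steadily during exponential growth, more with glycerol than glucose. YFP stays nearly constant, so reading the flavin signal alone would wrongly suggest promoter shutdown.

Synthesis might outpace the flavin supply and leave new protein dark, as you suggest. Degradation might also contribute, or reporter synthesis might slow while growth dilutes the signal. You therefore can't infer from low expression alone that you are protected.

The remedy in that E. coli system works whichever explanation is right. iLOV removes the decline on both carbon sources and closely follows YFP over a broad range of IPTG levels. Adding an LVA degradation tag does not fix EcFbFP.

The decline has not been established for Bacillus or for chromosomal reporters, so the borrowed strain may be usable. Proceed like this.

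1. If you build a new flavin reporter, start with iLOV. If you borrow the EcFbFP strain, put it through the same comparison below.
2. Construct a YFP or GFP benchmark in the same host, with the same promoter, integration vector and chromosomal site.
3. Grow replicate wells of the flavin strain, the benchmark and nonexpressing cells on one plate, in your intended medium and at your intended xylose levels. Aerate well, because YFP and GFP need oxygen to mature.
4. Record OD and both fluorescence channels. For the flavin reporter, 450 nm excitation and 495 nm emission will work.
5. In each channel, subtract the nonexpressing cells' fluorescence/OD from the reporter strain's fluorescence/OD.
6. Compare trends during exponential growth, for example at OD 0.4 to 0.8.

If the trends agree, keep the reporter you tested. If only EcFbFP falls, switch to iLOV and repeat the plate. If iLOV also disagrees with the benchmark, measure mRNA and base your conclusion about the promoter on that.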